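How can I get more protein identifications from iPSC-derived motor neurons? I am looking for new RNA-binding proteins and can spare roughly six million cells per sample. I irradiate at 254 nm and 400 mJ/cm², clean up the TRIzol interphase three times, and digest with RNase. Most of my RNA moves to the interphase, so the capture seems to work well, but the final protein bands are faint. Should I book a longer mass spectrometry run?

You are judging protein capture by where the RNA goes. A transcript can reach the interphase on a few crosslinks while most of its proteins wash away, and longer runs cannot restore them. Swap irradiation for 10 minutes in 0.1% formaldehyde at room temperature, then 5 minutes in 125 mM glycine. Expect substantially stronger recovery. The evidence is a handful of HEK293T markers, so verify in neurons that hnRNP C disappears without RNase and that actin and H3 stay out. Bring UV back to distinguish direct binders from their partners among your best hits.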